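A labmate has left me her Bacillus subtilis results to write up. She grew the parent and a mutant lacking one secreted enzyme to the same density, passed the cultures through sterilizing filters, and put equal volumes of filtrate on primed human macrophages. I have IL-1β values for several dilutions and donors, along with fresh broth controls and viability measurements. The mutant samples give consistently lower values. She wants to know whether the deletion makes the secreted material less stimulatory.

Lower readings like these arise when cells receive either a weaker stimulus or less of it. When macrophages meet intact bacteria, that makes me cautious, because a deletion can change how many are eaten, and serum coating can widen the gap. I would then need intracellular counts, backed by blocked uptake or matched loads, to interpret the cytokine.

Here the filters removed the bacteria before anything reached the macrophages. Neither strain could be engulfed, so antibiotic protection assays and colony counts from lysates would tell me nothing. Equal volumes from equally dense cultures are a fair basis for her question.

I will check that broth alone gives little signal and that viability is comparable. Next I will calculate the mutant-to-parent IL-1β ratio for each donor at each dilution and summarize those ratios with confidence intervals, treating donors as the replicates.

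If the reduction holds, my conclusion will be that mutant filtrate induces less IL-1β. Whether the enzyme acts directly or alters something else in the broth is a separate question.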